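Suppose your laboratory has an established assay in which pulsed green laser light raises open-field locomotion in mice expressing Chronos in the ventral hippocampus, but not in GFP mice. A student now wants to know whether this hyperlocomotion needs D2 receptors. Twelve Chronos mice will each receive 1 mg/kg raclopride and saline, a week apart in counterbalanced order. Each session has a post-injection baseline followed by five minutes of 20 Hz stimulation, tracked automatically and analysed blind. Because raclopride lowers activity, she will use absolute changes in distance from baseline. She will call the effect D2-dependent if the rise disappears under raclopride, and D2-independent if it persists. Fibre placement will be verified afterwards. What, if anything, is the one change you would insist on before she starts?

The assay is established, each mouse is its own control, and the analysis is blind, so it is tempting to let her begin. But suppose the rise persists under raclopride. What would show that Chronos caused it? Every drugged mouse in her design has the opsin, so she would be borrowing her negative control from GFP animals in a quite different behavioural state.

That assumes the drug leaves the response to light delivery unchanged, and nothing here establishes it. Visible pulses could stir a partly sedated mouse, or activity could drift as the drug's effect changes between baseline and stimulation. Either would look like a surviving optogenetic response. Sessions with the laser off would catch only the drift, and a lower dose would leave the same assumption untested.

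I cannot work out from these facts whether drugged controls will respond, or by how much. Still, her rule treats any persisting rise as independence, so even a modest artefact could decide her conclusion.

My one change would be to run GFP mice through the whole protocol, with the same light after both saline and raclopride. The Chronos rise minus the GFP rise then measures the specific effect under each treatment. Independence requires that difference to remain reliably positive under raclopride, while attenuation requires it to shrink relative to saline. I am confident that persistence cannot be interpreted without this group.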